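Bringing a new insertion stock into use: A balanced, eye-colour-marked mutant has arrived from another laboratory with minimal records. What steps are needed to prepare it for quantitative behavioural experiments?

Verify the insertion, then outcross it into your control background. Quarantine the stock for two generations to check for mites, and ask the sender for the element, site and balancer. Confirm the site by junction PCR, or inverse PCR if it is unknown.

Backcross for at least six generations, using carrier virgin females without the balancer, since males do not recombine. For a mini-white marker, use a white-eyed version of your control strain. If shades differ at matched age and sex, a second insertion may be separating, and yours could be the paler. Breed each shade separately, choose by junction PCR, and continue until carriers give one shade. Keep two or three independent lines, recheck them by PCR, and retain the original.

Confirm the effect on expression and test homozygous viability. Assay balancer-free flies against controls matched for age, sex and rearing, ideally with a wild-type white gene in both, because white affects vision and behaviour. Confirm any phenotype with a second allele or rescue.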